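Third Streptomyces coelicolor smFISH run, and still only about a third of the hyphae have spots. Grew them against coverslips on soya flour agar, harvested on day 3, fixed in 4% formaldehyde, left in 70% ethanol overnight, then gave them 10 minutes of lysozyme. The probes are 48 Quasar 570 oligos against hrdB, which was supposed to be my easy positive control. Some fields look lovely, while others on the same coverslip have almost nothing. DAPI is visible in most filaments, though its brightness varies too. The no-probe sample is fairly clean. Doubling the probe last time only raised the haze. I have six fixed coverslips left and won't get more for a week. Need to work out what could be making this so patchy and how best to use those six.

My best bet is uneven lysozyme digestion. Streptomyces walls vary with age, and by day 3 on soya flour you also have aerial hyphae whose hydrophobic coat resists wetting. DAPI enters much more easily than oligos, so it doesn't prove access. Next most likely is real variation in RNA, since older mycelium contains dead and inactive compartments where even hrdB will be scarce. Third is uneven reagent coverage from bubbles or drying.

Look through your existing images first. Blank regions that cut across all hyphal types suggest coverage, blank aerial hyphae or dense clumps suggest access, and filaments with little DAPI and poor phase contrast are probably dead.

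Then use three coverslips for 10, 30 and 60 minutes of fresh lysozyme at 37 °C, at your current concentration or about 2 mg/ml in glucose/Tris/EDTA. Rehydrate them in PBS with 0.1% Tween 20, digest fully submerged, and hybridize in a humid chamber at the original probe concentration. If you can borrow some, add the rRNA probe EUB338 in a green dye. Score positive hyphae in about ten fields chosen in DAPI, at similar distances from the agar line.

If both signals spread with digestion, access was the problem, and you want the shortest time that gives even labeling with intact filaments. Strong rRNA without spots points to low or degraded hrdB mRNA. Hyphae lacking both are either still sealed or empty.

Use the fourth coverslip to repeat the winner or, if nothing improved, to try lysozyme plus mutanolysin at around 100 U/ml. Keep the last two for your real target. For next week's batch, include harvests at about 24 and 36 hours, when young vegetative hyphae should make a much fairer positive control.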